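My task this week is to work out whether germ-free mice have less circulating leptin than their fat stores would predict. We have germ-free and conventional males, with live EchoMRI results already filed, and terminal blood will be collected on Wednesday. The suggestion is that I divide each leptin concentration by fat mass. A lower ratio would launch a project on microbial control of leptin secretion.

Everything hangs on that denominator. The scanner can mistake part of a swollen germ-free caecum for fat, by an amount that varies from mouse to mouse. That alone would lower my ratio, and we could spend a year chasing normal secretion.

Caecum-corrected body weight would not mend the fat value. A second scan with the caecum out could inflate the conventional values instead. I need weighed fat from Wednesday's animals.

I will weigh and bleed each mouse, then take out and weigh its full caecum. A labmate, kept ignorant of group and caecal size, will collect and weigh the interscapular brown, inguinal white and visceral white depots along preset boundaries. After comparing each in grams, I will fit leptin = intercept + group effect + slope × summed depot mass. The group effect addresses our question, with depots standing as an index of total fat.

Since the artefact rests on little evidence, I will also see whether germ-free scans run high for their depot weights. A leptin deficit that appears only with scanned fat would not justify the project.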